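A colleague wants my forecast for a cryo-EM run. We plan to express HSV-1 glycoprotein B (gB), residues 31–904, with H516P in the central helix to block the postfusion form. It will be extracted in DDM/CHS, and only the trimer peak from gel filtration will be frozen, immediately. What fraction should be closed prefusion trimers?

Aggregates are the usual fear, but freezing the fresh trimer peak should keep them down. I'm more interested in our assumption that the substitution removes exactly one capability. Proteins reuse their parts, so losses often come in pairs. ATG2A mutants meant only to stop moving lipids between membranes can also be poor at holding those membranes together.

Our reused part is the straight central helix, which closed and postfusion gB both require. Proline probably destabilises both, and H516P is known to give entirely the open, primed intermediate. My forecast is essentially no closed trimers, although the absence of postfusion rods will look like success.

I'll recommend restoring histidine 516 and extracting at pH 8, which should give about 80% closed particles. For a uniformly closed sample, we should use the S392C/A527C disulfide without proline. Either way, I'll subclassify in three dimensions and require straight helices and a sealed apex before calling anything closed.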